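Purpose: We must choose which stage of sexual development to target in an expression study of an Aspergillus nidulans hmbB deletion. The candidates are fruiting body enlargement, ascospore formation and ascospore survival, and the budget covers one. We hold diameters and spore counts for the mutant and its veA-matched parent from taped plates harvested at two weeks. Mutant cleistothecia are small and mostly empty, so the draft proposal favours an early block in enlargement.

The choice will wait for new measurements, because sealing can itself produce this apparent block. Ordinary unsealed plates do the same, and normal parental fruiting excludes neither effect.

Primary data will come from unsealed 9 cm dishes containing 40–45 mL of complete medium, incubated in darkness at 37 °C. Colonies will have free edges, since normal-sized mutant bodies arise at the perimeter. Support for this setup is modest, so taped and ordinary-depth unsealed plates will test it locally.

Separate plates will be harvested at two, four and six weeks. We will tabulate large peripheral bodies and miniatures separately, with their frequencies, and obtain diameters and microscopically verified spore counts from at least ten cleaned bodies per group. Percentage viability will be 100 × colonies / ascospores plated, using at least 100,000 mutant spores.

If peripheral bodies reach about 200 µm and accumulate abundant spores by weeks four to six, we will reject an absolute block in enlargement or spore formation. If viability also starts low and declines as counts rise, we will target survival. Every conclusion will specify volume, closure, age and position.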